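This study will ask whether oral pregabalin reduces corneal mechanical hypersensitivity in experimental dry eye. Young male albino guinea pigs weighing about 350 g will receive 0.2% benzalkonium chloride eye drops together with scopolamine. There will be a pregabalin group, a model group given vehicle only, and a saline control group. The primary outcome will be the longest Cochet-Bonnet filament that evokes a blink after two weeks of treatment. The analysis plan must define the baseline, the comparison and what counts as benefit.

An analysis anchored to a baseline in the first two weeks could wrongly report that the model had failed or that the corneas were permanently denervated. In practical use, this regimen leaves corneas nearly numb, swollen and sometimes ulcerated at around day 10. Under continued dosing they are hypersensitive by day 21 and remain so through day 35. The following rules therefore apply.

**Induction.** Animals will receive the drops in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily through day 35. Because the injury is severe, veterinary monitoring and humane endpoints will be in place beforehand. Early numbness alone will not be grounds for exclusion, and all welfare withdrawals will be reported.

**Baseline.** The day 21 threshold will be the baseline, and treatment will run from day 22 through day 35. These dates are adopted because they work in practice. They have not been evaluated against other start days or against stopping induction.

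**Randomization.** Model animals will be allocated once their ulcers have largely healed and they blink at a longer, softer filament than saline controls.

**Measurement.** A masked examiner will test only unulcerated cornea. Absent blinks will be recorded as such and will not be treated as missing data. The two eyes will be averaged to give one value per animal.

**Primary comparison.** Day 35 filament length will be compared between the pregabalin and concurrent vehicle groups, adjusting for the day 21 value. We will report the difference with its 95% confidence interval. Change within the pregabalin group will not serve as the test, because untreated sensitivity tends to keep increasing.

**Interpretation.** The corneal surface and nerves will be assessed on days 21 and 35, since further injury can also reduce blinking. We will declare benefit only if pregabalin animals are less sensitive than vehicle animals and their surface and nerves have not worsened.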